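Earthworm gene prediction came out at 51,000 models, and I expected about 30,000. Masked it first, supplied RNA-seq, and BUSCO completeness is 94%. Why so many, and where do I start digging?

My first suspect is transposon genes that escaped masking, particularly if you used a stock library. Next come retained haplotypes, then split or spurious models. BUSCO completeness rules out none of these, but glance at its duplicated fraction first, since you already have it.

1. Run TEsorter or InterProScan on the proteins. If thousands have transposon domains, build a RepeatModeler2 library, remove host genes from it, soft-mask and predict again. Confirm that the predictor actually honoured the masking.
2. If BUSCO duplication exceeds about 5 to 10%, check that you counted genes and used one isoform each, then look at read depth. Duplicates at half depth call for purge_dups. Full depth suggests real duplication, which is plausible because some earthworms are polyploid.
3. Compare proteins with Capitella and other annelids using DIAMOND. Neighbouring models matching successive parts of one protein are split genes, and rerunning with RNA-seq plus protein evidence in BRAKER3 should help.
4. Count models with no expression, homolog or domain, especially single-exon ones under 100 amino acids. Move these to a low-confidence set. Some might come from long tandem arrays, which RepeatMasker can miss even with a custom library. To check, run Tandem Repeats Finder on a copy with interspersed repeats hard-masked. If these models cluster in the hits, add those intervals to the soft mask and predict again.

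If the answer is still unclear, run OrthoFinder with a few annelids and inspect the largest earthworm-only groups and unassigned genes. Don't force the total to 30,000, as a well-supported set may be larger.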